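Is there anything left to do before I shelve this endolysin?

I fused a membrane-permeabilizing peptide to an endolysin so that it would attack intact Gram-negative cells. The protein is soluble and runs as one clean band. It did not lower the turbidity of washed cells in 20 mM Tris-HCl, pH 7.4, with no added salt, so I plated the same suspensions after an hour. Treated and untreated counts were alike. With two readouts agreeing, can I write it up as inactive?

Retest it in both Tris and HEPES, at more than one pH and over several hours, before you decide. A fusion can leave cells unharmed in salt-free Tris at pH 7.4 yet kill several logs in another buffer at that pH, or in slightly more alkaline Tris. Your two readouts shared a buffer, so their agreement cannot exclude this.

1. Suspend washed cells at about a million CFU/mL in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. This comparison matters most. With spare protein, add pH 6.0, pH 9.0 and water. Set the pH at 37°C, since Tris loses about 0.03 units per degree of warming, and watch for weak buffering at the extremes.
2. Pair each treated tube with a control given the same volume of enzyme storage buffer, carrying in as little salt as possible.
3. Incubate at 37°C, then neutralize and plate samples at 0, 1, 3, 6 and 12 hours. Turbidity can miss killing.
4. Calculate log10(control CFU/treated CFU) for each buffer, pH and time. Use the detection limit for empty plates, and discard conditions whose controls die.
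5. Titrate from about 2.5 to 40 µM in the best condition that suits your use. The highest dose may not work best.
6. Confirm killing in three independent cultures against a threshold chosen beforehand, such as one log. Give any competing candidates the same conditions before ranking them.

The evidence for this buffer effect is narrow and its mechanism is unsettled, so do not assume that HEPES will win or that the parent enzyme's preference carries over.

If everything stays negative, shelve the protein and report no detectable killing under the conditions listed. Otherwise, call it conditionally active and test your application's salts, soil, temperature, contact time and strains separately, since any of them may abolish the effect.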